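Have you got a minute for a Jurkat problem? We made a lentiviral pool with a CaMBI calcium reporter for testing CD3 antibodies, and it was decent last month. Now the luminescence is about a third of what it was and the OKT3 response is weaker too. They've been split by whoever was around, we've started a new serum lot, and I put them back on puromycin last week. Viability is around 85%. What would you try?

I'd thaw an early vial. Your pool has probably drifted or silenced the reporter, and 85% viability suggests added stress from overgrowth, puromycin or the serum.

1. Have one person keep the cells between 0.2 and 1 million/mL, and assay once viability exceeds 90 to 95%, several days off puromycin.
2. Compare old and current cells by flow for CaMBI's orange fluorescence and surface CD3, using APC. Reporter loss explains dimness, while CD3 loss explains weak responses.
3. Test equal viable cell numbers with fresh substrate, OKT3 and 1 µM ionomycin. A normal ionomycin response points to the antibody or receptor pathway.
4. If expression is intact, compare serum lots for a week.

Without an early vial, sort reporter-positive, CD3-positive cells or transduce again. Then bank plenty and restart monthly.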